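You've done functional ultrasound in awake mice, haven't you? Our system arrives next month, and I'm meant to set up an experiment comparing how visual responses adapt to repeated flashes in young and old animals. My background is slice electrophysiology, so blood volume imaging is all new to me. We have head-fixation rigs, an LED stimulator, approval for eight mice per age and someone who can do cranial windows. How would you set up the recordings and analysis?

I haven't run it myself, but here's how I'd start.

1. Fit sound-permeable polymethylpentene windows at both ages. Allow one to two weeks' recovery, then a week's habituation.
2. Image one coronal plane through V1 and superior colliculus at about 2 Hz, using bubble-free gel. Track running and pupil.
3. Interleave 20 s trains at 1, 4 and 8 Hz with 40 to 60 s rests, ten times each, at nonsaturating brightness. Include 1 s bursts to estimate each mouse's haemodynamic response, including any undershoot below baseline.
4. Apply SVD clutter filtering, reject movement frames and calculate percent change. Compare late-to-early ratios against those predicted from the bursts, with mouse as the unit. Undershoots can summate, lowering the late response without adaptation. Blood volume may not undershoot, so check for post-train dips at each age.

Ageing vessels can mimic altered adaptation, so record LFPs in a few per age. Check old eyes for cataracts, and pilot one mouse first.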